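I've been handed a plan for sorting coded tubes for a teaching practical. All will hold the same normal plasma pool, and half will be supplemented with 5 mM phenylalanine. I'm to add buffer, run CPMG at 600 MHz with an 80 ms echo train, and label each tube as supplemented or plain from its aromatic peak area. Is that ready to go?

These are raw areas from a protein-rich fluid, so I should think about binding. Rapid exchange with a big, slow molecule broadens a metabolite's line and lets the echo train remove some of its signal. Phenylalanine in plasma can appear a third lower than it is, and I expect some loss here. To report totals, I'd need a correction based on the extra width.

All I have to deliver, however, is a choice between two labels. Normal plasma holds less than about 0.1 mM phenylalanine. Even with a third missing, a supplemented tube will show over 3 mM, at least thirty times as much. The loss can't bring those groups anywhere near each other.

The plan is ready. I'll run it as written and sort the tubes by their uncorrected areas.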